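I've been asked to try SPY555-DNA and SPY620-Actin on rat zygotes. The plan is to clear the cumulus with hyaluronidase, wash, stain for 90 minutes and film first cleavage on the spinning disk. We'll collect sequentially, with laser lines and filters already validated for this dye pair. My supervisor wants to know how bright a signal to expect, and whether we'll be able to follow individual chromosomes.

Bleed-through would be most people's first concern, but the validated sequential setup covers it.

I'm more interested in what the plan leaves in place. The cells will be labeled from outside while still wearing a coat. Knowing that a covering is porous doesn't tell me that a cell will stain as well with it as without it, so this needs testing.

Here the coat is the zona pellucida, which outlasts cumulus removal. If it matters, we'll get faint chromosomes and may wrongly decide that the dyes are useless in rats.

In mouse zygotes, removing the zona with acid Tyrode's reportedly makes these small dyes label much more strongly. That is a qualitative observation with no known mechanism, so for rats I can only suspect weak signal. I'll split one collection, expose half to acid Tyrode's just until the zona dissolves, and wash immediately. I'll stain both halves together and compare background-subtracted intensities at identical, unsaturated settings. If the stripped half is clearly brighter and cleaves normally, we'll adopt removal and choose our exposures on embryos prepared that way.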